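RNA-binding mutants of HIV integrase are meant to test whether that contact is needed for viral maturation. However, they also lose a host partner, INI1, which uses the same surface, so their defects cannot be assigned to RNA alone.

In bacterial RNA switches, reversing base pairs in a transcription-ending hairpin should eliminate only an alternative fold. For reasons not understood, it can weaken the hairpin too. Neither alteration is as selective as designed.

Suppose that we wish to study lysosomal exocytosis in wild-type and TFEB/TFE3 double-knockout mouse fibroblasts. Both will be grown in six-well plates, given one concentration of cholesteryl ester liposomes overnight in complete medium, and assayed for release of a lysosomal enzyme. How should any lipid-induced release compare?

Here too, one alteration is trusted to be selective, though processes with shared components tend to suffer together. Exocytosis is the target, and uptake, like INI1 binding or the hairpin, is the bystander. The knockout may release less merely because less lipid arrives, overstating its secretory defect.

Even fed knockouts can accumulate less dextran and no detectable extra liposomal cholesterol, probably through lower pinocytosis. As reports disagree, measure uptake first. Across doses and times, determine cholesterol per milligram of protein in washed cells, subtracting vehicle values. Compare release at concentrations giving equal loads. If none do, leave the downstream question open and try another delivery route.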